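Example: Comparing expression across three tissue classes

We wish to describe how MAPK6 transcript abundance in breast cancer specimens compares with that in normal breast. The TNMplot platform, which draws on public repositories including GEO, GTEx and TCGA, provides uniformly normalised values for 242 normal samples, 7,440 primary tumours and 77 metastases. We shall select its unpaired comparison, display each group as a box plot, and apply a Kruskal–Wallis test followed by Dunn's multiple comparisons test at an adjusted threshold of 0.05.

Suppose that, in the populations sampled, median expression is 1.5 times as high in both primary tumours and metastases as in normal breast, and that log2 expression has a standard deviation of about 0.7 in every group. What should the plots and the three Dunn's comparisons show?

The Kruskal–Wallis test ranks all samples together and asks whether mean rank differs among groups. Dunn's test then compares each pair, adjusting for the three comparisons. Its power depends on the shift relative to the spread and on the sample sizes, particularly that of the smaller group.

A 1.5-fold increase is 0.58 log2 units, or about 0.84 standard deviations. We might wonder whether 77 metastases are too few beside 7,440 primary tumours. However, the test allows for unequal sizes, and the standard error of the difference between metastases and normal tissue is only about 0.09 log2 units, roughly a sixth of the shift. There are ample samples.

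The plots should therefore show two cancer boxes at nearly the same height, both above the normal box but overlapping it. Taking the normal median as 1 and log expression as approximately normally distributed, the normal box should span roughly 0.7–1.4, and each cancer box roughly 1.1–2.1, with a median of 1.5. The primary tumours will show the most outlying points because they are the most numerous.

The overall test should be highly significant. Dunn's test should give z of roughly 12 for normal versus primary and roughly 6 for normal versus metastatic, both with adjusted p far below 0.001. Primary versus metastatic should be non-significant, barring a chance false positive. MAPK6 is thus elevated in primary tumours, with no detectable further rise in metastases.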